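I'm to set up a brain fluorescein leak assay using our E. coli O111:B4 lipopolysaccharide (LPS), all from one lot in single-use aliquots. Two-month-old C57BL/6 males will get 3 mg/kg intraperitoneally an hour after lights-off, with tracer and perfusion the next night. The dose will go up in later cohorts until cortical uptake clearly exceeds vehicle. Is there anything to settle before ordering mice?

Potency drifting between cohorts would be most people's concern, but one lot in single-use aliquots covers that.

What bothers me is the instruction to keep climbing until it works. That presumes I'll reach a convincing signal while the animals can still cope. When signal and sickness rise together, I may reach the lethal range first.

With O55:B5 LPS in such mice, a lone evening dose can go from barely any leak at 3 mg/kg to some leak and some deaths at 5 mg/kg. If ours behaves similarly, I'd end up standardising an assay on survivors. Ours is another serotype, though, and labs disagree even about the original pattern, so I need to test it.

I'll swap the escalation for a small trial of a lower dose given twice. For O55:B5, that means 2 mg/kg intraperitoneally one hour after lights-off on consecutive days, which can give consistent leak and almost no mortality, for reasons still unknown. I'll start there, use the first day's weights for both injections, and monitor weight and humane endpoints. Fluorescein goes in 24 hours after the second dose. The full order waits until I see survival and clear separation from time-matched vehicle controls.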